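If you were a geneticist looking for variants that disrupt transcription factor binding, you would assume that testing every accessible DNA region gives the most power. But a factor working in one cell type gets lost among irrelevant regions. You find it by testing that cell type's regions separately.

Now picture cells digesting fluorescent gelatin. They leave dark spots underneath themselves and, probably by releasing vesicles, at a distance. Count all the spots together, and a large change in distant digestion looks smaller. In each case, including more has made the effect harder to see.

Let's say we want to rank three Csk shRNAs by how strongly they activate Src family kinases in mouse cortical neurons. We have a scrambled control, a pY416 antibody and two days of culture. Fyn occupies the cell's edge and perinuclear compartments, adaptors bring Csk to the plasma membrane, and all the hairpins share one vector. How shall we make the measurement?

Ask which part can respond. Kinase at the membrane is our one cell type, or our distant spots. The perinuclear kinase sees little Csk, and probably just adds steady signal. Mix them, and we might discard three useful hairpins.

Knocking down Csk can raise pY416 near the membrane while scarcely touching the whole-cell value. We can't sort a band by computer, so we sort the proteins. Biotinylate intact neurons with impermeant sulfo-NHS-biotin, at 0.5 mg/mL for thirty minutes at 4°C. Quench, then lyse in 1% Triton with phosphatase inhibitors. Keep SDS out, because the kinases reach the streptavidin beads only as passengers on surface proteins. Divide bead pY416 by input pY416, and rank the hairpins by that ratio relative to paired scrambled cultures.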